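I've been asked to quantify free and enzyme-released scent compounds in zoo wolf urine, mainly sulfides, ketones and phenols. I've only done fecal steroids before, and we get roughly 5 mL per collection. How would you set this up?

I'd use headspace SPME with GC-MS on paired aliquots, with and without enzyme. It needs little urine and avoids the drying steps used for steroids, which would lose your volatiles. Collect into glass with PTFE-lined caps, chill immediately, aliquot and store at -80 °C. Record time since voiding and take a blank from the collection surface.

Use 0.5 mL urine plus 0.5 mL of 1 M acetate buffer at pH 5 per 10 mL vial. Prepare three conditions in duplicate: fresh for free compounds, incubated with enzyme, and incubated without. That leaves about 2 mL for repeats. Start with roughly 1,000 to 2,000 units of Helix pomatia glucuronidase/sulfatase, sealed overnight at 37 °C. The difference between the incubated vials is the amount released or formed by enzyme treatment. Measure every class in all three conditions, but take free sulfides from the fresh vials because they can change during incubation. Include an enzyme blank, plus p-cresyl glucuronide and sulfate controls, since sulfate cleavage is often incomplete.

Add internal standards before incubation, ideally one per class, such as deuterated dimethyl disulfide, acetophenone and p-cresol. Chill before opening to add 0.3 g sodium chloride, then equilibrate for 10 minutes and extract for 30 minutes at 40 °C with a DVB/CAR/PDMS fiber. Desorb at 250 °C onto a wax column, ramping from 40 to 240 °C at about 6 °C per minute. Identify in full scan against standards, then quantify with selected ions.

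Develop the method on pooled urine and calibrate in that pool, checking spike recovery and dilution agreement in several individuals. Expect phenols to rise, but in human urine this treatment can also raise some sulfides and ketones tenfold or more, despite their having no obvious conjugation site. Wolves may differ, so pilot a few urines and use the measured levels to set separate internal standard amounts and calibration ranges for treated and untreated vials. Run a pooled control in each batch, and save 100 µL per collection for creatinine to adjust for urine concentration.

If the lightest sulfides are too weak, try a CAR/PDMS fiber or a sulfur-selective detector. If phenols are weak, solvent extraction with derivatization works well, while LC-MS/MS is better for measuring their conjugates directly.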